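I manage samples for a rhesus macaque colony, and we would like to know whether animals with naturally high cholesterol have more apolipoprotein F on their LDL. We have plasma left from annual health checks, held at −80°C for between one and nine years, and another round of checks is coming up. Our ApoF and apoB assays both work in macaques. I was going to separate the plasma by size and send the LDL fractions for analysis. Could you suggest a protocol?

Send the later fractions as well. In human plasma, long storage at −80°C releases ApoF from LDL into a peak of about 96 kDa. Roughly a fifth moves within six months, and eventually nearly all of it does. Your LDL fractions might therefore reflect sample age more than the animals' biology.

First, check that this applies to macaques, since even the human evidence is sparse. At the coming checks, take fresh plasma from a few animals and run it beside their old aliquots as described below. Look for a small-protein ApoF peak found only in the old plasma, a depleted LDL peak, and a similar HDL-associated peak. If fresh plasma also has the small peak, you cannot assign it all to LDL.

Second, match your high-cholesterol and comparison samples by collection year. The rate of release is too poorly known for a fixed correction factor.

Third, measure lipids and then filter at 0.45 µm, which can remove up to half the triglyceride. Run 250–500 µL through two Superose 6 columns joined in tandem, collecting 1 mL fractions.

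Fourth, place LDL by its cholesterol and the 96 kDa region by size standards. Assay ApoF in every fraction, starting before LDL and ending after albumin. Draw boundaries at the valleys and add up concentration times volume for each peak. Together, the peaks should come within about 10% of the ApoF loaded.

Fifth, if the initial check supports it, calculate:

**Original LDL-bound ApoF per mL = (LDL-peak amount + 96 kDa-peak amount) ÷ mL of plasma loaded.**

Keep the HDL-associated complex, about 470 kDa in humans, out of this sum. To express the result per particle, divide the summed moles of ApoF by the moles of apoB across all the LDL fractions.

Finally, describe the values as reconstructions and use them to compare groups, as they may not be exact for any one animal.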